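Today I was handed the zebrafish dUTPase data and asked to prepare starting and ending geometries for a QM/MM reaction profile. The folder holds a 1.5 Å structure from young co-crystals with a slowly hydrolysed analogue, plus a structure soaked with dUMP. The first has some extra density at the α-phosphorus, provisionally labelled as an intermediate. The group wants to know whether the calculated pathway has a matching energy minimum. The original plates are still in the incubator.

I need fully reacted crystals from those plates first, with no analogue added. Once omit maps show monophosphate alone, I will build it from density and test whether it and substrate, at complementary occupancies, explain the supposed intermediate.

Product born in the lattice can remain in its just-inverted pose without ordered magnesium or leaving group. The soak may show a relaxed pose, giving me both the wrong immediate endpoint and a leftover peak to chase. That possibility rests on one enzyme, so I will compare the two poses before calculating anything.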